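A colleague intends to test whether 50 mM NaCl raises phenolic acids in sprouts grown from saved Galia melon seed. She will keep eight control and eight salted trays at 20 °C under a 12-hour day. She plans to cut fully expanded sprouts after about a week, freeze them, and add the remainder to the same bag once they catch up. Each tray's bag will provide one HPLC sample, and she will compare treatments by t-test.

The replication and the harvest stage are sound. The essential change is to give the second cutting its own bag.

Melon sprouts that catch up in appearance still differ in composition. On average, late ones hold about four times as much hydroxycinnamic acid and a quarter as much hydroxybenzoic acid as early ones, a gap that is present without salt and generally exceeds its effect. Salt can also increase the late share. Her salted bags could therefore show more of one class and less of the other even if neither cohort responded chemically. Conversely, a real increase confined to one cohort could be lost in the mix.

She should revise the plan as follows.

1. Aim to cut controls on days 6 and 14 after sowing, and salted trays on days 7 and 16. Treat those dates as starting points and take only sprouts whose cotyledons have fully expanded.
2. Count and weigh each cutting, and freeze it under its own tray number and date.
3. Extract the cuttings separately and quantify individual compounds. Their sum differs much less between cohorts and would conceal the contrast.
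4. Replace the t-test with a model containing salt, cohort and salt × cohort, plus a random effect for tray. She still has eight independent trays per treatment.
5. Estimate the salt effect among early sprouts and again among late sprouts, using the interaction to judge whether the responses differ. Either response may be small.
6. Present each cohort's share and harvest day next to its concentrations, so that developmental effects are visible too.

The revision takes her from 16 samples to 32. Its justification is the known cohort gap, as the two workflows have not been run against each other. One bag would serve if she wanted only the content of a blended crop. Since she is asking how the sprouts respond to salt, she should prepare 32 bags.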